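When you mix a fluorescent ATP analog with excess enzyme to follow a single turnover, a phase can be missing from one analog's trace and visible in another's. On single-stranded DNA, the helicase PcrA gives a fast rise and then a slower one with deac-aminoATP. The slow rise isn't apparent with mantATP, although this contrast rests on limited evidence. A missing phase with one label therefore doesn't show that a step is absent.

One possible explanation is masking: weakly bound diphosphate leaves after cleavage, and its falling fluorescence could cancel the rise. Deac-aminoADP does bind PcrA more tightly than mantADP. However, the two fluorophores may simply sense different changes.

Before interpreting a missing phase, confirm that hydrolysis occurs. The related helicase RecD2 gives a slow rise with mantATP, but loses it, along with hydrolysis, without Mg2+ or with its active-site lysine mutated. Without DNA, the rise is about 100-fold slower.

Then measure the labeled diphosphate's affinity for your enzyme-DNA complex. With diphosphate in large excess, fit kobs = kon[diphosphate] + koff, check koff with an unlabeled ADP chase, and calculate Kd = koff/kon. In the single turnover, the fraction of product bound is about [E]/([E] + Kd), using the enzyme concentration after mixing.

If much product would leave, a workable approach is a hydrolyzable analog whose diphosphate binds more tightly. For PcrA, 8 µM enzyme, 10 µM dT20 and 2 µM deac-aminoATP work. No retention threshold is established; about two-thirds bound works for RecD2. If nearly all product stays bound, masking is unlikely, but the label could still be blind to the step.

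When you see a slow phase, check that its rate is independent of enzyme concentration and, for mant, that it persists with single-isomer 3′-mant-2′-deoxyATP. Measure cleavage by quench-flow and phosphate release with a biosensor. Matching rates don't establish order, because fast cleavage takes on the rate of a slow preceding step. Test whether the phase persists with identically labeled ATPγS, verifying negligible hydrolysis during the trace. RecD2's slow rise passes these checks, so it reports a step between binding and cleavage. That this step limits mantATP cleavage is an inference from similar rates. PcrA's slow rise could still be cleavage itself.

Behavior on duplex DNA and in other ATPases is open, so check there too. Treat rates as analog-specific: mant roughly halves RecD2's turnover.

If a phase is missing, check product retention and try another analog, without concluding that the step is absent. If one appears, place it before cleavage only when it survives suppressing hydrolysis.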